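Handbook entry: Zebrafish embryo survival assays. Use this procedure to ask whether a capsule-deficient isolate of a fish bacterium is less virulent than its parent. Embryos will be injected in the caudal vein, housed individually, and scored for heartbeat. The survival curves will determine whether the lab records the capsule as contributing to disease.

1. Titrate the parent downward from a fully lethal dose until a few embryos survive, and keep both doses. In injected fruit flies, a Providencia alcalifaciens mutant can match wild type at a fully lethal dose yet kill later and less often just below it. That has not been established for zebrafish, but it justifies checking.
2. Inject both strains on the same day and plate each inoculum. A shortage of live mutant cells could imitate attenuation.
3. Include buffer-injected embryos to measure deaths from handling. Over 50 embryos per group is a reasonable starting point.
4. Score every few hours through the approved observation period, so that delays are visible. Run a log-rank test at each dose.
5. Complete the lower comparison even if a known attenuated strain stands out at the higher dose. That control shows only that its own defect is detectable.
6. Repeat any difference confined to the lower dose at matched viable counts. Discard it if it vanishes, and complement the mutation before crediting the capsule if it persists.
7. If the curves overlap at both doses, record "no difference detected" with the range tested.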